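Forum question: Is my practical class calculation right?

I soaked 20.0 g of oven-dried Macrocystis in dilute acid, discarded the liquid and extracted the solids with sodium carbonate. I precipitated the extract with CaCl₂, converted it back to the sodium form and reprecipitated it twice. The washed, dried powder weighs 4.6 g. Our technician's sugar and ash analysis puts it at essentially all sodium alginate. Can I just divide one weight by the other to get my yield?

**Best answer:** Yes. Weight misleads when you take the calcium pellet straight from a very mild acid or alkali extract, because that pellet can be mostly material other than alginate. Your acid soak was only a pretreatment. You then extracted with carbonate and purified the product, and your technician has confirmed what it contains. The ordinary calculation therefore holds: 100 × 4.6 ÷ 20.0 = 23%. Write it up as sodium alginate yield, and say that it refers to the dry seaweed before pretreatment.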